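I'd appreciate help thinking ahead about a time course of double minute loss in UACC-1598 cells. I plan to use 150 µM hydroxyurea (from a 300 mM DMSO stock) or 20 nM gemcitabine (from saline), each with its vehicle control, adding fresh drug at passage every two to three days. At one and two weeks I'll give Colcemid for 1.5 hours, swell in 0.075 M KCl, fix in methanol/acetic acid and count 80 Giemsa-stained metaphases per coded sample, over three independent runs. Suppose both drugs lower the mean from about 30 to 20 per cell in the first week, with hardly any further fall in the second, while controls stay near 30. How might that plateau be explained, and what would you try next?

Your hydroxyurea dilution gives only 0.05% DMSO. Solvent could conceivably affect double minutes, but it would need to remove a third of them, whereas your matched control stays near 30 and gemcitabine in saline gives the same fall. I would dismiss it. Drug exhaustion is also unlikely, since you replenish throughout.

A more relevant consideration is that metaphases sample only dividing cells. Heavily affected cells may arrest or die, so the second week could increasingly represent those that tolerate treatment. That would shape the plateau without undoing the initial reduction.

The likeliest explanation is a new balance: replication stress expels double minutes through micronuclei, while unequal segregation and selection for their amplified oncogenes replenish them. Adaptation, such as increased ribonucleotide reductase, or slower cycling could also reduce further loss.

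I would next extend to four weeks, recording population doublings and count distributions, and split cultures at day 14 into continued treatment, washout and a modestly higher dose. Add interphase FISH for an amplicon such as MYCN or EIF5A2, scoring micronuclei too. Continued export at a stable count, with rebound after washout, supports a selective balance. Fading export that returns at the higher dose suggests adaptation, while few doublings suggest slowed cycling.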